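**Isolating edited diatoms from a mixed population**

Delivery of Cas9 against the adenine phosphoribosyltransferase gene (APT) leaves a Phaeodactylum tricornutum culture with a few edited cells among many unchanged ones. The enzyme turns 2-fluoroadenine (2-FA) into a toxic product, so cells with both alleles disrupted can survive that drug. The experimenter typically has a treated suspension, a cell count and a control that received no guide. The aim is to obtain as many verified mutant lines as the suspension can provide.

Put 5 µg/ml adenine in the selection agar together with the 2-FA. This addition substantially raises the number of knockouts recovered, and unedited cells still fail to form colonies.

Reasoning from the pathway suggests the opposite choice. Knockouts make purines de novo and lack the enzyme for salvaging adenine, while adenine might be expected to protect unedited cells from the drug. A toxicity test also argues against it, since this dose visibly harms the wild type. None of these arguments measures the recovery of freshly edited cells, which is the proper test of the medium. Adenine may soften residual drug toxicity through other purine pathways, but that explanation is unproven.

Begin by holding the treated cells in nonselective medium while their existing APT protein declines. Two days is a sensible starting point. Meanwhile, prepare half-salinity L1 agar containing, per litre, 1.53 mg of 2-FA and 5 mg of adenine free base. These amounts give 10 µM and 37 µM, respectively.

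Assess general viability with a small sample on plain medium, and plate all the rest at a range of densities. If a co-delivered episome is being selected on separate antibiotic plates without 2-FA, lower the adenine on those plates, because many transformants retain APT. A workable compromise there is 1 µg/ml.

Allow at least two weeks, then restreak the colonies and genotype both alleles. Any intended insertion needs its own confirmation, as resistance indicates only loss of function.

Direct evidence for the gain is sparse, and neither dose nor timing is a proven optimum. Measure it by sharing one transformation equally between 2-FA plates with and without adenine. The guide-free control should remain clear on both. Compare yields as (colonies × fraction confirmed as edited) / cells plated. Keep adenine out of routine wild-type cultures, and do not presume a benefit with other organisms or markers.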